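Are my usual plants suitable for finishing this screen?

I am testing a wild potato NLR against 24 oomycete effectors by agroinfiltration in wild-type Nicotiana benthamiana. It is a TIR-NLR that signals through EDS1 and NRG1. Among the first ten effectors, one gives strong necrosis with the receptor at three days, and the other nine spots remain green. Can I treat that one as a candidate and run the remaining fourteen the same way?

Yes, carry on in wild type. The choice of plant becomes a problem when an NRC-dependent sensor from another species activates N. benthamiana's NRC helpers without an effector. Every spot then looks positive, and the remedy is to use nrc2/3/4 plants supplied with a donor NRC shown to stay quiet with that sensor.

Your receptor is a TIR-NLR working through EDS1 and NRG1, so it lies outside the NRC network. Exchanging NRCs would add cloning without addressing anything in its pathway. The nine green spots also fit a receptor that stays off until triggered.

Finish the panel under the same conditions. Put receptor plus empty vector on each leaf, along with a known cell death control. Repeat any hit on several independent plants, and include the effector alone and with an unrelated receptor to show that necrosis needs your NLR. Check protein accumulation before drawing firm conclusions from negatives.

If only the combination kills, you can report effector recognition. A claim of disease resistance will still require infection tests on stable transformants.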